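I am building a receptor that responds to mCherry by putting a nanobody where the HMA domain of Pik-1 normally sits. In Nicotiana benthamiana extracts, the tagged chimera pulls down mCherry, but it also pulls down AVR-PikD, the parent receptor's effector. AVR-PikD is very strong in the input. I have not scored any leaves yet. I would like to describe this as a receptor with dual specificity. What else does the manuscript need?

Two bands can arise because co-IP recovers anything attached to any part of the bait, directly or through other proteins. You changed one small domain, and the remainder of Pik-1 can still associate with AVR-PikD without being activated. A completely switched receptor could give your blot, so hold the claim until you have done the following.

1. Make a receptor with neither HMA nor nanobody by joining the flanking domains. This is the essential addition, because an unrelated prey cannot show whether AVR-PikD needs the inserted domain.
2. Even out the inputs in a pilot. An abundant effector may need about tenfold less Agrobacterium, such as an OD600 of 0.06 in place of 0.6. The association can survive dilution, so you still need the deletion.
3. Repeat the co-IP with parent, chimera and deletion, each against AVR-PikD and mCherry, in one experiment.
4. Include a stable protein shown not to bind the nanobody in vitro. Do not trust an untested interface mutant, since a large interface can tolerate several substitutions.
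5. Measure binding of both proteins to the purified nanobody by calorimetry.
6. Score cell death separately with Pik-2, using the parent with AVR-PikD as a positive control. Include mixtures without ligand and without helper. Change the helper allele if the chimera fires unprompted.

The leaves determine your claim. Dual specificity requires a response to each protein. If only mCherry binds the nanobody and activates the chimera, while AVR-PikD also comes down with the deletion, report a switch with residual, unproductive association.

Do not assign that association to a particular site or call it direct. It is known from only a couple of rice receptors in transient expression, and its basis is unresolved. A weak contribution from the inserted domain could also escape calorimetry.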